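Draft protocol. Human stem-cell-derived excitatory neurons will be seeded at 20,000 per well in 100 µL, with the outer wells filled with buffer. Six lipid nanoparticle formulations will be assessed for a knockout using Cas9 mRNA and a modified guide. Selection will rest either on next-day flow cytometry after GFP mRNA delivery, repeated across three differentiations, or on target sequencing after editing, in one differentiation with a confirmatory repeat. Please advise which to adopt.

Comments. Evaporation at the plate edge often distorts such comparisons, but your buffer border addresses it.

The routes differ chiefly in whether the particles are judged with their working load or a surrogate. Repeating a surrogate measurement makes it more precise, but cannot reveal whether the ranking survives a change of load.

Three differentiations might agree perfectly on the best carrier for a short GFP transcript, while another is better at supplying long Cas9 mRNA together with its guide. You would then reject the stronger editor with great confidence.

Such inversions do occur in human neurons, even against a fourfold brightness advantage, perhaps because formulations protect or release these RNAs differently. Adopt the sequencing route, and exclude no formulation for being dim.

1. Prepare small amounts of all six, with Cas9 mRNA and the same guide at a 1:1 mass ratio.
2. Treat at least three wells per formulation with 125 ng total RNA, and three more with a lower dose.
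3. Sequence at about two weeks, since neuronal indels can keep accumulating that long.
4. Compare mean indel fractions at matched dose and time, together with viability.
5. Confirm the leader with fresh particles and a new differentiation before buying in bulk. If its margin is within batch variation, choose on toxicity and cost.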